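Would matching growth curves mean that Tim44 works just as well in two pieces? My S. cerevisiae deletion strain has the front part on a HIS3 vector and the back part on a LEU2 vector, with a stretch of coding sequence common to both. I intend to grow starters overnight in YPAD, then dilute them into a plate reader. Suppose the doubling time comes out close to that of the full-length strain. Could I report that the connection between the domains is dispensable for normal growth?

The detail that catches my eye is the YPAD starter for a strain living on overlapping halves. Full-length Tim44 can reappear in such cells after one night without selection. An essential gene does not protect you from this, since an intact copy keeps cells alive too. Split Tim44 normally gives slower growth, so matching curves could mean that your wells contain cells making the whole protein.

The plasmids might recombine through their shared stretch, or a few cells carrying the original gene might overgrow the rest. An immunoblot reveals the intact protein in either case.

Go back to a verified stock and omit histidine and leucine from every plate, starter and assay well, using a control with matching markers. Begin with glucose medium at 30°C and log-phase cells. Mitochondria prepared under those conditions lack detectable full-length protein, though it is not settled that selection alone is responsible.

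Blot each preparation next to a full-length control, with antibodies covering both fragments and intact Tim44. Reject split cultures with the full-length band, and report doubling times from those that pass.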